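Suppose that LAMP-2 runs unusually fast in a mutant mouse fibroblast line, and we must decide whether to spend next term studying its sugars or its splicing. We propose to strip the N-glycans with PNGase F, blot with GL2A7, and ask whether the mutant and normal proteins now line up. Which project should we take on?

That choice needs two visible cores, and in mouse fibroblasts this antibody's signal vanishes after PNGase F. You cannot compare sizes in empty lanes. Not every lab gets the same result, so first split your own lysate and incubate it with and without enzyme. Probe for LAMP-1 too, using C54H11. If LAMP-1 drops and GL2A7 lights up only the mock, your next thing to try is an antibody validated on deglycosylated LAMP-2. Commit to neither project until you can see both cores.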